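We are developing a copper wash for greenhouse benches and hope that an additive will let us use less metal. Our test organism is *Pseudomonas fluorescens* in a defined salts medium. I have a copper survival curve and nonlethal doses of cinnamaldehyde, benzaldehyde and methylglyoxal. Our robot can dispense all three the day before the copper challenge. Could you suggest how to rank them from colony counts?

Rank each additive under two schedules, because a single robot program could make a useful one look protective. Cultured *Mycobacterium tuberculosis* illustrates the risk. Early methylglyoxal leaves more copper survivors, although simultaneous methylglyoxal leaves fewer. Para-hydroxybenzaldehyde appears to do the reverse. The size of the protection is unknown, and these directions need not hold for your organism.

1. Split one culture. Dose half with aldehyde 24 hours before copper, and dose the rest with freshly diluted aldehyde as the copper goes in.
2. Challenge both halves together across several copper concentrations.
3. Carry untreated, copper-only and additive-only controls for each half, matched for time in medium.
4. Plate tenfold dilutions from neat to about 10⁻⁶. Verify that additives alone leave counts unchanged and that copper alone leaves countable colonies.
5. Compute I = log10(combination / additive only) − log10(copper only / untreated). Values below zero show sensitization, and values above zero show protection. Empty plates give only bounds.
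6. Repeat independently, and label every ranking with its schedule. An additive that needs a head start would require a separate application.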